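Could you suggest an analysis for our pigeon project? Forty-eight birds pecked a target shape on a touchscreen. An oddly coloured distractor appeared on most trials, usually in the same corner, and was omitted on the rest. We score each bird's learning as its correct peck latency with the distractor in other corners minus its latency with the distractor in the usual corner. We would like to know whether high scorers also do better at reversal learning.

Your distractor-free trials matter, because easily captured birds have more to suppress and may merely look like better learners. Calculate capture as other-corner minus distractor-free latency, using separate other-corner trials for each score. Correlate learning with reversal performance before and after partialling out capture.

A few extreme birds can also inflate reliability. Plot odd-trial against even-trial scores, flag bivariate outliers by robust distance, and recompute reliability and both correlations without them. Credit learning only if the association survives both checks. This advice comes from human search, so verify the pattern in pigeons.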